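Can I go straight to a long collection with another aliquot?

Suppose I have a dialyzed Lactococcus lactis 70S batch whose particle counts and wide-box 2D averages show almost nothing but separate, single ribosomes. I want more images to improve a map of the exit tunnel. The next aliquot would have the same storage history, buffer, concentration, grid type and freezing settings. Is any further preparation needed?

You can go ahead. An unexamined 70S fraction from this species would deserve a screening grid, because L. lactis has long-form hibernation promoting factor and its 70S material can be full of 100S dimers on grids, even after an exponential-phase harvest. In your case, the counts and averages already answer that question for this batch under these conditions. Repeating them would add little. Give the existing dimer background in your methods, treat the aliquot as a monomer sample, and start the long collection.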